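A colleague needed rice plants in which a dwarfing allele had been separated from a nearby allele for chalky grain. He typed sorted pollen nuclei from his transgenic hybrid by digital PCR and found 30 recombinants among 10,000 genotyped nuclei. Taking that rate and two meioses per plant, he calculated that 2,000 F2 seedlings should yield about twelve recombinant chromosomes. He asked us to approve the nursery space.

The booking should wait, because this assay can falsely call a few nuclei per thousand, which could explain much or all of his count.

He should rerun his line alongside a wild-type hybrid and pollen mixed from both parents. Every recombinant in the mixture is false. With rates expressed per genotyped nucleus, his usable rate is r = test − mixture, and obtaining k recombinant chromosomes takes about k/(2r) seedlings on average. If half his calls are false, he needs twice the space. Only about half the recombinants will have the desired allele combination. He should plan from the lower confidence limit of r, using both counts, and type more nuclei if that limit reaches zero.

If he is relying on dCas9-SPO11-1 to raise the rate, it should contain the genomic gene with its introns and rescue a spo11-1 null. A cDNA version cannot be expected to restore fertility or add crossovers. Even functional fusions give mixed results between labs, so he should check an initial F2 batch before sowing the rest.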